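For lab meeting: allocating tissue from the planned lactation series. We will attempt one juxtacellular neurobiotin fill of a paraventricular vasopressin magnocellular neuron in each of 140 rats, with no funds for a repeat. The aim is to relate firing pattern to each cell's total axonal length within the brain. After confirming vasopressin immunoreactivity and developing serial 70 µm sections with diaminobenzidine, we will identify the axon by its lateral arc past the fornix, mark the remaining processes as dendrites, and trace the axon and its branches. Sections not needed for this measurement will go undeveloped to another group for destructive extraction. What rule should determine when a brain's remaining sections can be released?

What we will measure is the length of DAB-filled process that lies in developed sections and that we have chosen to call axon. A short total could therefore mean a short axon, but it could also mean a faded fill, a branch entering an undeveloped section, or an axon that we labelled as dendrite.

The tempting rule is to follow the lateral axon toward the median eminence and release everything outside its path. Fading is at least partly recognizable as a gradual loss of label, and collaterals from that axon can be followed from their branch points. Vasopressin staining settles the cell's identity, but says nothing about which of its processes are axons.

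That leaves our classification. The arc past the fornix identifies one axon without establishing that it is the only one. Magnocellular axons can arise from dendrites, so a process that looks dendritic near the soma could give off a thin axon farther out, or be a second axon itself. We do not know how often that happens in these cells, but our procedure would record none whatever the truth. Such a projection could leave the hypothalamus and account for much of the total length. If its presence varies with firing pattern, we would distort the very relationship we want to test.

A fixed margin around the known tract would not protect a distant projection, and we cannot inspect undeveloped sections for invisible neurobiotin. Extraction is irreversible, only some of the 140 attempts will yield good fills, and there is no repeat. Failed brains can still supply the other group.

We should therefore release a brain's spare sections early only when the developed recording region shows no usable fill or a cell that is not vasopressinergic. For successful fills, the risk of discarding real axon is too great until every labelled process, including each presumed dendrite, has been traced to its ending or exit from the brain, with developed, label-free sections beyond. Where continuity is doubtful, we keep and develop the whole series.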